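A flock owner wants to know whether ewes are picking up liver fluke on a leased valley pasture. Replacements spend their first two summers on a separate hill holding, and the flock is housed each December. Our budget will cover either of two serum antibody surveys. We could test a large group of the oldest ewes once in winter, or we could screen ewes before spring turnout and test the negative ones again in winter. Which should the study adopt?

We will adopt the second design, because a change from negative to positive places infection within a known period. A single positive in an old ewe could date from the hill holding.

In some heavily infected Danish dairy herds, old cows are seropositive without evident current transmission, probably because flukes acquired in youth survive untreated. For these sheep, that is a risk to check.

We will first compile grazing and dosing histories by age group. Before turnout, we will enrol untreated seronegative ewes, then log every field, fresh forage source and dose they receive. We will retest about four weeks after housing to let antibodies develop.

The main outcome will be the number newly positive divided by the number retested, with a confidence interval, since a small group can miss light transmission. Ewes needing treatment will receive it and be analysed separately.

If none converts, we will report low risk for that season and investigate the hill holding. If ewes convert with no other exposure, we will direct control at the valley pasture.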